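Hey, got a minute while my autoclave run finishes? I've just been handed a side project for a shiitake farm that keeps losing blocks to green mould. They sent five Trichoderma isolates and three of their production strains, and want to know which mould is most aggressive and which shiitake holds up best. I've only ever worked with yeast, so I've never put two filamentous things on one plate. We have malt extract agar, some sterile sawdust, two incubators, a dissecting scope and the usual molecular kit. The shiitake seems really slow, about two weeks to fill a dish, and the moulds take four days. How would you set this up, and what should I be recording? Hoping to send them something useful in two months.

I'd pair them on malt agar with a head start for the shiitake, then check the results in sawdust, which better reflects the farm's problem.

- In weeks 1 and 2, grow fresh cultures and save stocks. Start the sawdust now, using the farm's recipe or 80% hardwood and 20% bran at about 60% moisture. Pack equal weights into wide, loosely capped tubes, autoclave for an hour, and add shiitake at the top once you have growing cultures.
- For plates, put a 5 mm plug from the shiitake colony's edge 1.5 cm from the rim of a 90 mm dish. Grow at 25 °C for about a week, then add a Trichoderma plug opposite. Run all 15 pairings with four plates each, plus each fungus alone, and repeat once.
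- Mark both fronts on the dish base at contact, then every two or three days for two weeks. Your main number is the millimetres of shiitake territory lost or gained. Also photograph and note deadlock, a brown barrier line, and green sporulation over the shiitake.
- Around week 4 or 5, add 0.5 mL of conidia at a million per mL to the colonised end of the tubes, using three per pairing plus water controls. Count them in your yeast haemocytometer, with 0.05% Tween to stop clumping. Record the depth of green or collapsed growth weekly.

Unlike yeast, Trichoderma spores get everywhere, so handle shiitake first, bag the mould plates and keep clean stocks in the other incubator. If everything gets flattened, lengthen the head start. If nothing invades the sawdust, challenge younger tubes, since freshly spawned blocks are the most vulnerable.

Meanwhile, sequence tef1 and rpb2 from the moulds, because ITS won't reliably separate them. Send the farm a five by three grid of scores with photographs, trusting sawdust where the assays disagree. Ask when the green first appears, too, as early losses usually point to sterilisation or inoculation hygiene, which changing strain won't fix.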